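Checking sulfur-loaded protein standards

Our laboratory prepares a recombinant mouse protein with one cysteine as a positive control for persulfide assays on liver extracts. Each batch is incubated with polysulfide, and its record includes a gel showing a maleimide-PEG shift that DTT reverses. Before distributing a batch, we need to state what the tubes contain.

1. Reserve an aliquot before labeling. This represents what users receive. Labeling can cleave sulfur bridges between subunits, allowing a fully crosslinked batch to pass the shift test.
2. Give two further aliquots 1–5 mM maleimide-PEG, then add excess DTT to one. Reversible PEGylation supports the presence of extra sulfur.
3. Separate all three by non-reducing SDS-PAGE, omitting boiling to protect fragile linkages.
4. Score the reserved aliquot as dimer intensity divided by combined dimer and monomer intensity. Base the release decision on this value, because high labeling yield does not exclude crosslinking. An oxidized control cannot replace it, since disulfide dimers survive labeling.
5. Check intact mass with and without iodoacetamide, including the dimer region. Trapped persulfide adds 89 Da, but a monomer peak does not overrule a dimer band.
6. Release only batches that were monomeric before labeling as persulfide standards. Record the others as crosslinked or mixed.

Evidence for this cleavage is limited to variants of one repressor. Comparing the reserved and labeled lanes shows whether our protein shares the behavior.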